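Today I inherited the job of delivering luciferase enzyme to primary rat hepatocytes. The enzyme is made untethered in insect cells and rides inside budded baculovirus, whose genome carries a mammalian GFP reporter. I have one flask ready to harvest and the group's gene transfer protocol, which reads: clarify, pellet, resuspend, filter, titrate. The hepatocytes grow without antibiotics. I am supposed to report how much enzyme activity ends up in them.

That protocol was written to deliver genomes, whereas I need loose enzyme to stay under the envelope. Its fourth step worries me, because filtering a concentrate can wreck protein delivery while the titre still looks healthy. I could end up blaming the hepatocytes for poor uptake.

I'll therefore use the 0.45 µm PVDF filter on the clarified medium, before the 90-minute spin at 80,000 × g. After that I'll rely on sterile tubes, cold sterile PBS and gentle aseptic handling. With no antibiotics, I need a clean contamination culture before dosing, or else I start over.

The evidence comes from fluorescent cargo and is limited, so I can't predict the loss for luciferase. If the group insists on a final filter, I'll split the stock, filter half and dose both at the same non-saturating transducing units per cell. I'll assay washed cells at about six hours and GFP at 24. Less light with equal GFP would point to cargo loss. Assaying the whole stock would mislead me, since leaked enzyme still makes light.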